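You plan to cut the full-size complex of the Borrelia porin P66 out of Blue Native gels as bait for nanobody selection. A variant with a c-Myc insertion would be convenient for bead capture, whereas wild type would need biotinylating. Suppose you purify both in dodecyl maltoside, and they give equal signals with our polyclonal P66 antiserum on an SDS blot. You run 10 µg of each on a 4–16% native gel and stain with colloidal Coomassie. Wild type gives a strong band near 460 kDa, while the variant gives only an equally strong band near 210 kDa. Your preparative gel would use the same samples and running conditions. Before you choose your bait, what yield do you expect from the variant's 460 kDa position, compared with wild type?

The equal SDS blot signals say that the two preparations contain similar amounts of P66, but SDS takes the complex apart, so they say nothing about how much is full size. The native gel addresses that directly, and it puts the variant's visible material near 210 kDa.

Could a useful amount at 460 kDa have gone unseen? With a load of a few hundred nanograms, certainly. But you loaded 10 µg, and colloidal Coomassie should reveal a band containing some tens of nanograms, perhaps a hundred against native gel background. The strong bands may be saturating the stain, which makes their equality approximate, but saturation cannot hide a band elsewhere. A small Myc insertion should not prevent staining either, as the lower band shows.

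The tag's own mass and charge are also unlikely to halve the apparent size of an unchanged complex. More probably, it impairs assembly or weakens the complex enough for detergent or dye to split it. The variant could still be full size in the membrane, and much gentler conditions might preserve that, but your preparative gel uses the same samples and conditions.

A much higher protein concentration could favour reassembly. However, loading more of the same stock across a wider well changes the local concentration little, and heavy overloading would mainly smear the lower species upwards. Protein recovered from that smear would not necessarily be the complex you want.

I therefore expect essentially no usable yield from the variant's 460 kDa position, at most a few percent of wild type and possibly none. I would cut the wild-type band and biotinylate the eluted complex lightly, rerunning a little on a native gel to check that it remains full size before selection. The yield is a forecast, but I am very confident in it, because your analytical gel was already a small version of the same preparation.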